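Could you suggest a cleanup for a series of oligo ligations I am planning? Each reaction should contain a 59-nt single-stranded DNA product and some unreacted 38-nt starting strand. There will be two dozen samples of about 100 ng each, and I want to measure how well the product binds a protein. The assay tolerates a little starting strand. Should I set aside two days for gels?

Incomplete ligation leaves strands about 20 nt apart, here both too short for standard SPRI cleanup to resolve. Isopropanol makes the beads selective, because shorter strands need more of it to bind. At 7.5% PEG, yours should reach half recovery near 39% and 48%, so aim between those. For 41%, combine 50 µl of sample, 87 µl of beads in 20% PEG and 95 µl of isopropanol. Going higher trades purity for yield. Test each strand in your buffer at 38%, 41% and 44%, and drop the gels if one condition separates them adequately.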